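On first reading, I assumed that scraping and freezing mouse gut lining must preserve its proteins, because it is so quick. Yet the transporter LAT4 can end up too degraded to blot, probably because scraping mixes broken cells with digestive proteases. Slower isolation of washed, intact villi works. Evidently a sample's company during a wait can matter more than the wait's length.

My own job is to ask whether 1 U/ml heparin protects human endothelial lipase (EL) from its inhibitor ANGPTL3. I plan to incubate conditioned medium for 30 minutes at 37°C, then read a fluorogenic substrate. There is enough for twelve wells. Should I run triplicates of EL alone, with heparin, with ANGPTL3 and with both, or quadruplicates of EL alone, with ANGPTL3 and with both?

My samples also wait in different company, and anything perishable may disappear faster in one mixture than another. Active EL is my LAT4, and heparin is the extra ingredient. The gut example can't tell me what it will do, but heparin is known, on limited evidence, to shorten EL's half-life under these conditions from about 25 minutes to 15, even as it blocks ANGPTL3. Nobody knows why, so I shouldn't blame proteases.

After 30 minutes, untreated EL should retain about 44% of its activity, and fully protected EL only 25%. With the quadruplicate design, I would report roughly 40% residual inhibition where there was none.

I can't wash away the ingredient I am studying, so I'll take the triplicates, which give heparin its own baseline. All four mixtures get the same incubation, and I'll calculate inhibition in heparin as 1 − (activity with both / activity with heparin alone).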